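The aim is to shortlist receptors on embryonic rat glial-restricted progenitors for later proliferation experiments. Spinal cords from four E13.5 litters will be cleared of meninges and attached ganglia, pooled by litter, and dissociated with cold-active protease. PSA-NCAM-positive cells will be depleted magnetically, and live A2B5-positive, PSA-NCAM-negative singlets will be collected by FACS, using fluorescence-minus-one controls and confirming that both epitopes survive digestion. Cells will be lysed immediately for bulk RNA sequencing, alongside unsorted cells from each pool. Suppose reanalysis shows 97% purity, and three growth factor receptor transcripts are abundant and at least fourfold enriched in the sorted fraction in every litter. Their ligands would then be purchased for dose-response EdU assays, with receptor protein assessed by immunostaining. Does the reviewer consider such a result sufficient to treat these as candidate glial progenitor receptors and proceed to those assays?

The claim at stake is modest, since a candidate receptor need only be likely enough to justify buying a ligand. What matters is whether the transcripts belong to the intended cells and were present before those cells were handled.

A2B5 is not exclusive to glial progenitors, and it also marks some neuronal cells. In E13.5 rat spinal cord, however, A2B5 positivity without PSA-NCAM is the established definition of the glial-restricted population, and the neuronal lineage is excluded both magnetically and at the sorter. Loss of PSA-NCAM during digestion could let neurons pass as negative, but survival of both epitopes is being confirmed, and fluorescence-minus-one controls place the gates.

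Meninges and ganglia carry growth factor receptors of their own, but both are removed beforehand. For the remaining 3% of stray cells to explain an abundant, fourfold enriched transcript, they would have to express it very highly and be concentrated by the sort in all four litters. That is possible for an individual gene, though unlikely, and the planned immunostaining would expose it. Transcription induced by dissociation is limited by the cold protease and immediate lysis, and the unsorted comparison shares the same digestion. Sorting adds some handling, but a consistent fourfold induction of three abundant receptors would be an improbable response to it.

Enrichment over whole cord, which contains many postmitotic neurons, might identify receptors shared with other dividing cells. This would matter for a claim of lineage specificity, whereas a shared receptor can still drive glial progenitor proliferation. Four separately pooled litters provide real biological replication. A transcript does not guarantee a functional surface protein, but that is exactly what the staining and EdU assays will examine, so further validation beforehand would spend animals and time on a question already being addressed.

The result would be sufficient. There is good reason for confidence that these cells express the three transcripts, although whether each ligand is mitogenic remains open. The investigators should purchase the ligands and proceed as proposed.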